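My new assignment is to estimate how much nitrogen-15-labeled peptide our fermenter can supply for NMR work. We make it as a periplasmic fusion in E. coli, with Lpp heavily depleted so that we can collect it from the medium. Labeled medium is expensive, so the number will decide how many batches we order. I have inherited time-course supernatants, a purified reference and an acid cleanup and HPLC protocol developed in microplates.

First I must heat untreated supernatant in SDS buffer and quantify the intact band on a Coomassie-stained Tricine gel, within the linear range of reference standards. Band micrograms divided by original supernatant microliters gives g/L. Acid cleanup could lose nearly everything here, probably because shed membrane vesicles enclose the peptide, and neither spikes nor microplate success would warn me. That explanation remains unproven, so I will assay early, middle and late fermenter samples both ways, trusting HPLC only if they agree. Purification may recover less than the gel shows.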